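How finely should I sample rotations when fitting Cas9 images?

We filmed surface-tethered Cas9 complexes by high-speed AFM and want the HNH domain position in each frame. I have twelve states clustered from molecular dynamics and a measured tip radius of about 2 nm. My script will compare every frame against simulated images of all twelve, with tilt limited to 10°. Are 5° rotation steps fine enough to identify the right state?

Finer steps won't address the larger error. Each scan line catches your complex in a slightly different pose, giving it a serrated border. A whole-image score can reward whichever state fits the serrations, regardless of HNH, even with your measured tip and narrow tilt range.

Instead, turn thousands of your snapshots into a million or more image pairs. One image is clean. In the other, every line gets its own Gaussian perturbation of the original pose. Try standard deviations of 0.9 nm sideways, 2.5° of tilt and 5° of in-plane rotation, limited to 1.2 nm, 5° and 10°. Raise these if your data look rougher, as too little jitter is the costlier mistake.

Teach a vision transformer to classify and denoise the perturbed images, using cross-entropy plus 100 times the mean squared error. Let it choose the state, and save your rotation search for fitting that state's central structure to the denoised frame.

This has had little experimental testing, so confirm that attention lands on HNH and that distorted images from unseen trajectories are classified correctly.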